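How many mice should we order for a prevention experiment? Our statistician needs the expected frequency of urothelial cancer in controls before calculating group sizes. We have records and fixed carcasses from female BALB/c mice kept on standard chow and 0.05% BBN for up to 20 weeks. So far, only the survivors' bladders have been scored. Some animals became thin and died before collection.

Group size depends on incidence, which depends on where tumors arise. In these females, expect invasive renal pelvic or ureteral carcinoma in almost 90% of evaluable mice, and bladder cancer in under 20%. Bladder scores thus omit most cancers and the likeliest cause of early death.

Section both upper tracts in every carcass. Bilateral cases appear twice, so cases C = left + right − bilateral. With E examined and U unexamined, incidence is C/E, bounded by C/(E+U) and (C+U)/(E+U).

Because outside evidence is sparse, size groups from your own bounds, allowing for early losses. Retain the chow, since diet can redirect tumors.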